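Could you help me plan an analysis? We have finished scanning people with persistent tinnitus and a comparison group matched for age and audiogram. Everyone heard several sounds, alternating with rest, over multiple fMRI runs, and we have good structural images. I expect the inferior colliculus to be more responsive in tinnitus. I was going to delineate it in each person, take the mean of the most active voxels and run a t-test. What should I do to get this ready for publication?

Your plan would give a provisional answer, because it tries only one outline. In a structure this small, an apparent excess in patients can go away when you use a template and the same voxels for every sound. The outline seems chiefly responsible, and its effect need not be equal across groups, however well they are matched. Here is how I would proceed.

First, commit to a primary analysis before looking at group results. Have the individual outlines drawn with diagnoses hidden, and also make one atlas mask for everybody. This is the most valuable addition.

Second, apply two selection rules to both masks. One takes the highest 10% of voxels by each sound's t-statistic. The other takes the highest 10% by a single F-test of all sounds versus rest. Use the latter for any comparisons between sounds or connectivity work, as it keeps the voxels constant. To limit selection bias, also average the entire mask or choose voxels from separate runs.

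Third, convert every extraction to percent signal change: divide the mean condition coefficient by those voxels' mean baseline signal and multiply by 100.

Fourth, run the same model on the same people throughout. Publish each group's mean and the difference with its confidence interval for all combinations, arranged so that readers can see outline and selection changing one at a time.

Fifth, take each person's manual amplitude minus their template amplitude, and test that between groups. One significant analysis beside one nonsignificant analysis does not demonstrate an interaction.

Finally, investigate discrepancies by checking whether the groups differ in mask volume, registration or temporal signal-to-noise, and whether selected voxels stray outside the colliculus.

If both outlines agree in direction and approximate magnitude, state the difference confidently, remembering that reduced sound tolerance might underlie it. Otherwise, say that it depends on the method. Little evidence exists on this problem, with no proven best outline or correction factor, so your own comparison is the guide.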